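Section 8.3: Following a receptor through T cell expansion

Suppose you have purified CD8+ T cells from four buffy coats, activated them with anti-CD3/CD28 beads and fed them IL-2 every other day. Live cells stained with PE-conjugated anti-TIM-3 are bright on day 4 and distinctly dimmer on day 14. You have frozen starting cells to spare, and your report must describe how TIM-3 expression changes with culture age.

An antibody cannot cross an intact membrane, so dimmer cells establish only that less TIM-3 is exposed. Older effectors can keep much of this receptor internally, and may contain more while displaying less. To learn which way expression moved, repeat the culture with two tubes per harvest.

1. Label with a fixable viability dye and anti-CD8, then divide the cells.
2. Saturate both tubes with anti-TIM-3 on ice for 30 minutes, and wash.
3. Fix for 15 minutes in 2% paraformaldehyde, wash, and permeabilize, trying five minutes in 0.1% Triton first.
4. Block with serum. Restain only the total tube for 30 minutes, leaving the surface tube in buffer. Wash twice and acquire.
5. Subtract matched fluorescence-minus-one backgrounds from the medians. Calculate each donor's late-to-early ratio separately for surface and total signal.

A surface ratio below one with a total ratio above one suggests internal accumulation. This assay is not well established, so check that the epitope and dyes survive, titrate the second stain on unstimulated Jurkat cells, and verify totals by immunoblot.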